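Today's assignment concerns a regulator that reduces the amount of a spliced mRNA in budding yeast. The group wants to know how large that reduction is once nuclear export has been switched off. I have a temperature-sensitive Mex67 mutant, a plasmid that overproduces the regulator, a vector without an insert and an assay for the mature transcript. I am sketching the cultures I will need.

Switching off export could erase the signal I need, because trapped mRNA is exposed to the nuclear exosome. With both cultures depleted, even a strong regulator would look weak. So I need mex67-5 rrp6Δ cells, harvested after old mRNA has mostly decayed but while a vector-only time course still shows ample spliced transcript. Then I can take one minus the regulator-to-vector ratio of normalised spliced RNA. This does not work consistently across labs, so I will first see whether losing Rrp6 really lifts my blocked control.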